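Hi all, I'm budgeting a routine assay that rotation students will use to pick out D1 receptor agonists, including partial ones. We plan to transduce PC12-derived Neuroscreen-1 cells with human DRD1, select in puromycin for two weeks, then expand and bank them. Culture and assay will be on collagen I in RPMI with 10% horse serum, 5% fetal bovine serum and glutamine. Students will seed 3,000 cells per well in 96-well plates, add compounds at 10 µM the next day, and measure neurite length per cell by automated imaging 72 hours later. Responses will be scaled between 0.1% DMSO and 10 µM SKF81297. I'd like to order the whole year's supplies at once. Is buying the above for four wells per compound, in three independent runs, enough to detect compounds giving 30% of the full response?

Let's start with replication. Four wells in three runs give us twelve per compound. If we assume a well standard deviation of 15% of the full response and equally many vehicle wells, the standard error of the difference is about 6 percentage points before run-to-run variation. A 30% response would then be detectable, but that only gives us a noise target, because we haven't measured the response window.

Could that window be too small? These cells extend neurites in response to cAMP, D1 couples to Gs, and 72 hours on collagen is reasonable. SKF81297 at 10 µM should be saturating. Serum may dampen outgrowth or degrade some compounds, but it doesn't generally prevent cAMP responses in these cells.

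The vehicle wells deserve more thought, because we're treating them as unstimulated. PC12 cells make, store and release dopamine, and we're giving a derivative of them a dopamine receptor. If enough accumulates, the line could stimulate itself throughout selection, expansion and assay. That could raise baseline outgrowth, desensitise the receptor, or favour poorly responsive cells, since cAMP-driven differentiation slows division. Partial agonists would suffer most: competing with dopamine, they could add nothing or even reduce outgrowth. SKF81297 might still work, and scaling every plate from zero to 100 would make things look normal. More wells wouldn't repair that.

We don't know that dopamine reaches active levels here, since it also degrades in medium, but one plate can tell us whether baseline activity matters. We compare parental and transduced cells in vehicle, with and without the D1 antagonist SCH23390, alongside SKF81297 and a known partial agonist such as SKF38393, and read raw neurite lengths. Extra baseline outgrowth that the antagonist removes would indicate receptor activity without added agonist. Matching baselines, a clear partial response and noise near our target would support the design.

So we shouldn't order the year's supplies yet. We buy enough to make the line and run that plate, and release the bulk order only if it passes. I'm confident the risk justifies that wait, and fairly confident your replication will suffice if the baseline is quiet.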